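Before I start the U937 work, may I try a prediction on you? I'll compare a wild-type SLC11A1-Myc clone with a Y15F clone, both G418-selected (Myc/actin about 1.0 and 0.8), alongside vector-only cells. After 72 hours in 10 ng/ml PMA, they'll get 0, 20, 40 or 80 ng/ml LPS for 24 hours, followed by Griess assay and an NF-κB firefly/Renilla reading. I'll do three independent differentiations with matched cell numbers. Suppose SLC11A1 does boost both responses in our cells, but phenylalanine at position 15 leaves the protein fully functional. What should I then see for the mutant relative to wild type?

Let's put vector-only cells at the bottom of the board and wild type above them, since we are assuming SLC11A1 boosts both responses. If Y15F is fully functional, each mutant molecule does the same job, so any gap must come from something else about the clones.

The obvious candidate is expression, 0.8 against 1.0. As a rough illustration, let vector give 1 unit and wild type 2. If the boost is proportional to protein, the mutant gives 1.8, only 10% below wild type, and any saturation narrows that further. To lose even half the boost, the response would have to vary with about the cube of expression. We have no reason to expect that, and a 20% difference is within ordinary blot uncertainty anyway.

Single clones can also differ in PMA differentiation and LPS sensitivity, which repeated differentiations won't average away. That has no predictable direction, so it doesn't shift our forecast, although we would check further clones before attributing an unexpected gap to the mutation.

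We should also consider the Griess floor, because U937 cells often make little nitric oxide and the assay needs roughly micromolar nitrite. Your premise grants a boost in these cells, so we need only see wild type clearly above vector and the medium blank before treating a match as meaningful. A weak signal would not selectively penalise the mutant.

So we should see Y15F closely tracking wild type for both nitrite and normalised NF-κB activity, with both clones above vector at 20, 40 and 80 ng/ml LPS and probably little separation without LPS. The curves should rise, and perhaps plateau, together. The mutant may sit slightly lower, by roughly 0 to 20%, which three differentiations may not resolve. A fall to near vector levels would not fit your supposition, and this small expression difference would be unlikely to explain it.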